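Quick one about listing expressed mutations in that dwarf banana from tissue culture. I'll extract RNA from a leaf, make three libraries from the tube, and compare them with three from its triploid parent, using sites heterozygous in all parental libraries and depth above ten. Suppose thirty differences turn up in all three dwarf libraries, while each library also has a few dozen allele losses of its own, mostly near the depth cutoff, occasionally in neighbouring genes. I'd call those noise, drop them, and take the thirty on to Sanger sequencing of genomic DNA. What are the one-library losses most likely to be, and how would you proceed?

All three libraries come from one tube, so whatever separates them arose during aliquoting, library preparation, sequencing or calling. A tissue-culture plant can be chimeric, but its cell lineages were mixed at extraction and can't sort themselves into different libraries.

Is sampling enough to explain a few dozen losses? In a triploid, the minor allele should supply about a third of the reads. At depth eleven, the chance of missing it entirely is two thirds to the eleventh power, or about 1%. At depth twenty it is about 0.03%. A few thousand sites near the cutoff would therefore give dozens of losses per library, and unequal allele expression or PCR duplicates would add more. That matches both the count and the depths.

The neighbouring genes make me briefly consider a deletion, but that would affect all three libraries. Scattering forty losses among a few thousand eligible genes will also produce an occasional adjacent pair by chance.

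Could the thirty be the same noise? Three independent dropouts at 1% each come to about one in a million per shallow site, far too rare. Sites with strongly skewed expression could drop out repeatedly, and a silenced allele would look just like a lost one, but genomic Sanger sequencing is the right way to separate those from DNA changes.

I'm confident the one-library losses are mostly random allele dropout, so I'd discard them and take the thirty forward as planned, running parental DNA alongside so that each one-in-three allele peak has a direct comparison.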